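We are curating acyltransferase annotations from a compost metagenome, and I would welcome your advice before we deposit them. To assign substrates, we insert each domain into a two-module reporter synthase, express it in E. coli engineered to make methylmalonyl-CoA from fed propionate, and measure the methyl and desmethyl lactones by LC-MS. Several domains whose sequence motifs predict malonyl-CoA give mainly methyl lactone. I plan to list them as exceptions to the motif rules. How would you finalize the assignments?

The customary practice is to assign the substrate from the dominant product, but that assumes both substrates were comparably available. Your host is fed to make methylmalonyl-CoA and keeps little malonyl-CoA, so correctly predicted domains can look like exceptions. Mark those entries as undetermined and retest them.

Add the Rhizobium trifolii genes matC and matB to the reporter host, enabling it to take up malonate and ligate it to CoA. Use rich defined medium, cool to 18 °C at an OD600 of 0.6, and induce with 0.1 mM IPTG. Feed 20 mM propionate plus 20 mM neutralized sodium malonate, then extract on day six. Run both hosts with and without malonate, and include a known malonyl domain as a benchmark.

A ratio can rise over a hundredfold, though there is little evidence on how much domains vary. If desmethyl titre rises and becomes dominant only with matBC and malonate, the motif prediction is supported. For unresponsive domains, confirm by LC-MS that malonyl-CoA increased, and remember that the reporter measures the whole module. Deposit both titres, their molar ratio, the host and the feed with every assignment.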